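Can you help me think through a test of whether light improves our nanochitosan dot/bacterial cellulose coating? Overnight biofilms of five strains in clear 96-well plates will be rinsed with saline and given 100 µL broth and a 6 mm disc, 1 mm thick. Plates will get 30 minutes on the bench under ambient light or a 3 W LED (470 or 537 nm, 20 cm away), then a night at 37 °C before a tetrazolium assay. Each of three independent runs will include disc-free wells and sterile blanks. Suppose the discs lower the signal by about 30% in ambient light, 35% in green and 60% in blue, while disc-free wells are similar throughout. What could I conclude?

You could conclude that blue light improves the coating's suppression of biofilm metabolic activity, provided the difference holds across your three runs. The remaining signal falls from 70% to 40% of control, about 43% lower than with discs in ambient light. Green's five-point gain could easily be assay scatter.

The similar disc-free wells show that illumination alone does little, so the extra effect needs both disc and blue light. Those wells would miss heating caused by the disc absorbing light, but there is too little power for that to explain it. A 3 W LED emits roughly 1 W of light, giving a few milliwatts per square centimetre at 20 cm unless tightly focused. A 6 mm disc would intercept around a milliwatt, warming its well by roughly a degree or two at most. Starting from room temperature, that stays well below the 37 °C that every disc and biofilm then experiences overnight.

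Report it, strain by strain, as a blue-light enhancement of antibiofilm activity measured by tetrazolium reduction.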